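Can a label change the behaviour it is there to reveal? I've been reading about fat cells that migrate through fly pupae. The actin marker Utrophin-GFP slows them, probably by stabilizing their skeleton, and another marker, GMA-GFP, alters speed for unknown reasons without any visible abnormality.

Macrophages offer a second example. A sugar bearing an adamantane tag lets them bind specially coated partners, but also activates them with no partner present, probably through the tag itself. In both systems, labelled cells are already treated cells.

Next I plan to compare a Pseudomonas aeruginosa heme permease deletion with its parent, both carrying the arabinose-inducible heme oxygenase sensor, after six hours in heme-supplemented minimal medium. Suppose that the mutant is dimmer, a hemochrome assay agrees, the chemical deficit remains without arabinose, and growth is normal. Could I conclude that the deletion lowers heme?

Each of those observations would come from labelled cells. Normal growth corresponds to the normal-looking fly images, and my uninduced sensor to the tag supposedly idle without its partner. But the oxygenase eats heme, and some is made without induction. Chemistry would only confirm the contents of cells that it may have altered.

The analogies give me no direction. It is a particular fact about this system that a transporter mutant can look depleted by both fluorescence and chemistry, keep its chemical deficit without inducer, and still have more heme than wild type without the sensor. The evidence is narrow, and leakage isn't proven responsible.

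I could therefore say only that heme is lower in sensor-carrying cells. Uninduced does not mean sensor-free. I'll grow both genotypes with empty vector beside the others, matching heme supply and harvest, and normalize heme to biomass. I'll use hemochrome and porphyrin fluorescence, subtracting an unheated blank from the latter. Only if both show a deficit in that pair will I blame the deletion.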